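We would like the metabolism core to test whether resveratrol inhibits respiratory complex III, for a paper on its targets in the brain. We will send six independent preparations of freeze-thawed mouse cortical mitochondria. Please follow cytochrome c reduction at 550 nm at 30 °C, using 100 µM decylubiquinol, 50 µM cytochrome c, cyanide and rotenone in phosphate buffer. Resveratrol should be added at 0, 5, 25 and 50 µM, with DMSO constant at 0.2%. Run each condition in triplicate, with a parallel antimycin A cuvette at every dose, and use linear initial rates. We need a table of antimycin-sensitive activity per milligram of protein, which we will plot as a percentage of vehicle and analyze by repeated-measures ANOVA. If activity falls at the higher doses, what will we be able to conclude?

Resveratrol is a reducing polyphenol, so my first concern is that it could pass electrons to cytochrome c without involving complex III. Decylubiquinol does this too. What would your table show if resveratrol mainly sped up that background? The antimycin cuvette would run faster at each higher dose. Its partner need not speed up equally, because there the side reaction competes with a working enzyme for the same substrates. The difference could then shrink without any damage to complex III. Matching the dose in the blank does not guarantee that the two routes simply add, and once only the difference is tabulated, there is no way to see which rate moved.

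So a fall would establish only that the antimycin-sensitive rate is lower. Before calling it inhibition, I would plot the total and insensitive rates against dose alongside their difference, which needs no extra cuvettes. I would accept a lower total with an unchanged background as support for inhibition. If the total holds while the background rises, I would write that the result suggests nonspecific electron transfer and leaves inhibition unproven. Should the background rise, run resveratrol with cytochrome c and quinol, separately and together, without mitochondria to look for its source.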